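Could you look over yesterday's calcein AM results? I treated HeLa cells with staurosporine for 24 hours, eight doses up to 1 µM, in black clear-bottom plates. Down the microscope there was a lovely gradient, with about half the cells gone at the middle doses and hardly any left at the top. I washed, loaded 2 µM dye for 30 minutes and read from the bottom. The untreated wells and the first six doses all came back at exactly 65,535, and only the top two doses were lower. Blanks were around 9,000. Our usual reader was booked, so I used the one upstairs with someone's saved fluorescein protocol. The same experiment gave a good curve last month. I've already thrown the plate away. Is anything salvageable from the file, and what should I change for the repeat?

The detector saturated. 65,535 is the largest value a 16-bit reader can record, so the saved protocol almost certainly had the gain too high, which would also raise your blanks.

You can't recover a curve or IC50, because the clipped wells, including your untreated controls, could have had any value above that ceiling. The top two doses support killing qualitatively, but can't be expressed as percent viability. Check whether the file includes a second read at lower gain. If you took photographs, cell counts could give a rough curve.

For the repeat, keep the treatment and staining the same and change the read:

- Use your usual reader and last month's settings, or make your own protocol upstairs, reading from the bottom at about 485 nm excitation and 520 nm emission.
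- Set the gain on untreated wells to give about 45,000 to 50,000 counts, then keep it fixed across plates.
- Include dye-only blanks, which should fall as you lower the gain.
- If it still saturates at low gain, reduce the dye to 0.5 to 1 µM.

Before repeating the whole treatment, you can confirm the settings on a few spare wells of untreated cells. On the day, keep the plate in the dark until you've checked the numbers, since an immediate reread takes only minutes.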